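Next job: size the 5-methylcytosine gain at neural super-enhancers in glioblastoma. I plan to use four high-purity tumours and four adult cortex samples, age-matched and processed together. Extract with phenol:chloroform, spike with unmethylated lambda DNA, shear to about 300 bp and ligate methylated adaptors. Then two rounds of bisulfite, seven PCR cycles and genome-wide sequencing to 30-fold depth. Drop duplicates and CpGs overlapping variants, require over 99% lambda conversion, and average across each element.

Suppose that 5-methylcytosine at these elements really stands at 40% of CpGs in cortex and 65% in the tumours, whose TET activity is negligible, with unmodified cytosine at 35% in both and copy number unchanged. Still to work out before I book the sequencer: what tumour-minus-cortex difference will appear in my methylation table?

The table will show a difference of about zero, with both groups near 65%, even though 5-methylcytosine has really risen by 25 percentage points.

The reason lies in the cortex figures. With 40% 5-methylcytosine and 35% unmodified cytosine, a quarter of the CpGs are unaccounted for. Nearly all of that will be 5-hydroxymethylcytosine, which is abundant in adult brain and enriched at active enhancers. Both modified bases read as C after bisulfite, so cortex will score 40 + 25 = 65%. In the tumours, 65% methylated and 35% unmodified leaves no room for hydroxymethylcytosine, consistent with their negligible TET activity, so they will also score 65%.

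Pooling the two marks would matter little if hydroxymethylcytosine were scarce or equal in both groups. Here its loss exactly cancels the gain I want to measure, and I would wrongly conclude that these elements are unchanged. Neither a second round of bisulfite nor deeper sequencing separates the marks. The lambda control will pass, because it only tests conversion of unmodified cytosine.

I need to change the chemistry before booking. I will split each sample between ordinary bisulfite and oxidative bisulfite, in which perruthenate first turns hydroxymethylcytosine into formylcytosine so that it reads as T. The oxidative libraries should give about 40% in cortex and 65% in tumours, recovering the 25-point gain. Subtracting them from the ordinary libraries should give about 25% hydroxymethylcytosine in cortex and almost none in tumours.

I will add methylated and hydroxymethylated spike-ins, since incomplete oxidation would shrink the measured gain, and allow extra DNA for losses. Averaging across whole elements should make 30-fold depth adequate for each library, so the booking is for sixteen libraries.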